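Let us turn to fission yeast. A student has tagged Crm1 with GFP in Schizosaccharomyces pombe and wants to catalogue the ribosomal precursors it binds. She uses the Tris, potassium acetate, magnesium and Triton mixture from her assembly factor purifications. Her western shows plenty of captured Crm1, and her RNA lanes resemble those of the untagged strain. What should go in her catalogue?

A band appears in those lanes only if a particle stays attached to the bait through binding and washing. The western cannot tell you whether that happened. In budding yeast, her kind of buffer serves assembly factors well, yet it can leave Crm1 without any pre-rRNA, even nucleolar 35S. Conditions developed for exportins recover 35S, 27S and 20S, with no Ran supplied.

So she should record nothing yet, and divide one extract in two. Half gets her old treatment. The other half gets two volumes of 15 mM Na2HPO4, 10 mM NaH2PO4 at pH 7.2, 150 mM NaCl, 2 mM EDTA, 50 mM NaF and 0.1 mM sodium vanadate, with protease and RNase inhibitors and NP-40 Alternative at 0.2% final. She binds for two hours at 4°C, washes four times in that buffer with detergent, and processes untagged cells alongside.

Why change so much? Nobody knows which difference matters, and replacing Triton alone may fail. The evidence is qualitative and comes from budding yeast, so her comparison must decide for pombe. Only when the known cargoes, pre-40S and pre-60S, appear can she begin interpreting other absences.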